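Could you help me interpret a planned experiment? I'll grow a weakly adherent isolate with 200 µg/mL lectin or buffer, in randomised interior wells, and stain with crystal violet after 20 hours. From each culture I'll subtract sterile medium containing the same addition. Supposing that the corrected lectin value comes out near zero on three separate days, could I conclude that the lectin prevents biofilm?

Evaporation at the plate's edge is an unlikely explanation, given your randomised interior wells.

My hesitation is that your correction is measured without cells and then applied to wells full of them. Whenever living material lessens a background, such a correction removes real signal too.

Your lectin probably sticks to bare plastic and retains stain, perhaps less so where bacteria compete for space. A weak biofilm could then vanish in the arithmetic while remaining on the plate.

So you couldn't conclude that yet. Protein-only wells can take up more crystal violet than cultures containing the same protein, and subtracting them can manufacture inhibition. Plot the four raw groups, then use sterile medium with buffer as the blank for both cultures. Make sure the buffer culture stands clearly above it. If the lectin culture is consistently lower than the buffer culture, extra dye retention cannot explain that. If they are alike, report no detectable change. Either way, give the difference between the two sterile groups separately, as interference.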